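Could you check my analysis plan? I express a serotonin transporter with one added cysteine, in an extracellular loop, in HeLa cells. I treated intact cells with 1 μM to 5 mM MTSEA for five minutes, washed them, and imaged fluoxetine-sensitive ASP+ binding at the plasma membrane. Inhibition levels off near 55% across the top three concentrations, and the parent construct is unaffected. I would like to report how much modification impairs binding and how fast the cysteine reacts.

A hasty calculation would get the rate wrong by taking the IC50 where total specific binding falls to 50%. You need the midpoint of your own curve, near 27.5% inhibition. Beyond that, the ordinary analysis is right.

Partial inhibition can mislead when a cysteine faces the cytoplasm. The membrane may then keep even millimolar MTSEA from modifying every transporter, and detergent must be titrated before the effect can be interpreted. Your cysteine is in an extracellular loop, and you measure binding at the surface. The reagent has no membrane to cross, so you need no detergent.

Normalize specific binding to reagent-free cells and fit the curve with the lower plateau free to vary. Calculate k = ln(2)/(300 s × IC50), with the fitted midpoint in molar units. The plateau indicates that the reaction has finished, and the unaffected parent ties the effect to your added cysteine.

Report that modification reduces binding by about 55% under your assay conditions. This does not establish that the residue contacts substrate.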